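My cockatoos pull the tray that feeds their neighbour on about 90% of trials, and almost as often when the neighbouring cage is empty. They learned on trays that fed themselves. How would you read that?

My best bet is that they pull because pulling used to feed them. With similar rates beside an empty cage, you have no evidence of prosociality yet, although responding near ceiling could hide a real preference.

I would consider three explanations, in this order.

1. The training has carried over, and pulling costs too little to give up. Look for a decline across sessions, and offer a choice between a tray that feeds the neighbour and one that feeds nobody, counterbalancing sides.

2. They don't understand where the food goes. Reaching for it or waiting at their old feeding spot would suggest this. Open the partition to the empty cage so they can collect what they deliver, then alternate open and closed sessions.

3. Pulling is fun, which is quite plausible for cockatoos. Weight the tray and provide something else to manipulate.

The quickest check is to test birds alone, mixing trials with food for themselves, inaccessible food and no food. Pulling only baited trays suggests they expect to eat, while pulling everything suggests habit or play.

Once they reliably skip useless pulls, repeat the partner and empty cage conditions in counterbalanced order, with occasional self-rewarded trials to maintain motivation. If they never hold back, use two trays that both feed the puller, with only one also feeding the neighbour.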